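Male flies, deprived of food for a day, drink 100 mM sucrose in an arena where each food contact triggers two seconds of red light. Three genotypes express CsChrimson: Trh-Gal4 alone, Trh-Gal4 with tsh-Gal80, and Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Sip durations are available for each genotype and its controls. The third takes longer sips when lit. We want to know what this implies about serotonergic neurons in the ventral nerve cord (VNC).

Ordinarily one equates the third genotype with the VNC, which confuses the intended target with the cells actually activated. Follow how the measurement arises.

Flp removes Gal80 wherever tsh-LexA has been sufficiently active. Any such cell expressing Trh-Gal4 then makes CsChrimson. Besides cord neurons, these can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. Arena light reaches them all. Writing F for the change in sip duration on activating a set of cells gives:

Observed change = F(VNC, SEL, PLP).

This reduces to F(VNC) only if the brain cells make no difference. That is unsafe to assume, because the SEL cells lie where sugar-responsive neurons lie, although their identity rests on position alone.

Subtracting the tsh-Gal80 result from the full driver cannot recover F(VNC) either. The restricted patterns may overlap, and neuronal effects need not add. A small brain subset can even oppose the whole population.

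Therefore, co-stain effector and serotonin in several experimental flies, count SEL and PLP cells, and assign the longer sips to the combined population. To obtain F(VNC), eliminate brain expression, verify its absence and measure again.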